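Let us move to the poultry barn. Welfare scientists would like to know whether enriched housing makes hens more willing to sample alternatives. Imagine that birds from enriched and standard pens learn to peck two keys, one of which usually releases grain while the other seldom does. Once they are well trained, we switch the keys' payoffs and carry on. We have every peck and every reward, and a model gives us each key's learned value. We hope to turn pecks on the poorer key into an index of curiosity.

Picture a hen with no curiosity at all, just a deeply worn routine. After the switch her fitted values change places fairly soon, yet she goes on pecking her usual key. Our index calls every one of those pecks curious. The stronger her habit, the better she scores, and because it can hang on for dozens of trials after the values cross, starting the count later still flatters her.

Here is how to look for her in the data. Note which key each bird favoured in training, call it old, and obtain both values, Q, ahead of each peck. After the switch, take the trials where old had the lower value and work out the share on which she pecked it. Do likewise for the new key, and report how many trials each share rests on. Routine feeds the first share. It works against the second, but you will have few such trials, and a quick relearner can produce those pecks too.

Now go back to late training, once performance had levelled off, and calculate the lower-value rate there. Our creature of habit scores low, because her routine leads to the better key. A generally random hen scores high both then and later. A bird who only keeps returning to old after the switch, despite an empty hopper, is probably habitual or slow to relearn.

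Then fit the full record with a memory of pecking. For each key, H begins at zero and changes by η(c − H), where c is one if she pecked it and zero if not. Set P(old) = logistic(βΔQ + κΔH), always taking old minus new. Let the data set η, since routines reach further back than one peck. Small β signals randomness and large κ signals habit. Fit hierarchical models letting housing affect β, κ or learning rates, and compare them on held-out data.

These steps are reasoned but unproven. So simulate flocks on your schedule that differ only in habit, then only in randomness, and analyse them identically. If they cannot be told apart, call your index a "lower-value choice rate" and present both possible causes.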